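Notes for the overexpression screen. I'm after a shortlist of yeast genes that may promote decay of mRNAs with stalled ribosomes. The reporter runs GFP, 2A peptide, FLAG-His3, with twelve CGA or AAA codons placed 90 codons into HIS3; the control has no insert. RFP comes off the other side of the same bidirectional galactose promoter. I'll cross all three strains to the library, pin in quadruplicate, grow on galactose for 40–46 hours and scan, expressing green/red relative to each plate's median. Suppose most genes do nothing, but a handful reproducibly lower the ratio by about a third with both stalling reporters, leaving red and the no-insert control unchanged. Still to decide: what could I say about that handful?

I start with what a green/red ratio relies on. It works as a proxy for mRNA with ordinary reporters because each message yields a stable fluorescent protein at a fairly constant rate. A stalling reporter could break that assumption, since its nascent chain is targeted for destruction. Here, though, 2A releases GFP before the ribosome reaches the stall, so destroying the His3 fragment should leave it alone.

I do have to allow for 2A, a viral element from animal cells, separating imperfectly in yeast. But to lose a third of the signal through protein destruction, at least a third of the existing fluorescence would have to come from unseparated chains. With reasonably efficient separation, and those chains already being degraded, that seems unlikely.

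Could I be seeing less translation per message? A general effect should also move red or the no-insert control. A stall-specific effect remains possible, through reduced initiation or a ribosome queue reaching back to 2A, although that queue would need roughly nine ribosomes to span 90 codons. I can't exclude these, but they would make some candidates wrong without undermining a shortlist.

I would say that overexpressing these genes selectively lowers output from messages carrying either stall sequence, making them good candidates for promoting stall-dependent mRNA decay. The shared response argues against something peculiar to CGA decoding. I would take the handful forward to northern blots normalised to RFP, then measure half-lives after glucose shut-off, before claiming that any actually accelerates decay or does so at its normal expression level.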